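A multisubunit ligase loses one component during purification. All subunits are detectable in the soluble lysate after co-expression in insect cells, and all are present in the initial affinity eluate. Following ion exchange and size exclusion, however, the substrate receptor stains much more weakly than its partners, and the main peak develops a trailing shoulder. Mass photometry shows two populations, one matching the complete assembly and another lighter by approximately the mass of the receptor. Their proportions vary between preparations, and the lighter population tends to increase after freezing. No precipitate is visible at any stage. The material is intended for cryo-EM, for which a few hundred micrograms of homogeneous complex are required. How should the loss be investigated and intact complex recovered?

The receptor is most likely dissociating as salt and dilution weaken its binding, with freezing adding further damage. Limiting receptor expression and proteolysis are the main alternatives.

1. Blot all fractions, including flow-throughs, for the receptor. Full-length receptor eluting separately indicates dissociation, smaller fragments indicate proteolysis, and a deficit in the affinity eluate suggests underexpression.
2. Compare fresh and thawed samples, and a salt series, by mass photometry. Keep concentration and time after dilution constant, since measurement at 10 to 20 nM can itself cause dissociation.
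3. Move the affinity tag to the receptor, or add a second tag there, to select complete assemblies. Increase the proportion of receptor virus if expression is limiting. For clipping, add protease inhibitors and harvest earlier.
4. Omit ion exchange and run concentrated eluate directly on size exclusion, starting with 25 mM HEPES pH 7.5, 150 mM NaCl and 0.5 mM TCEP. Check individual fractions and exclude the shoulder.
5. Prepare grids that day. Snap-freeze spare aliquots with 10% glycerol, removing it before vitrification.

If loss persists, add a two- to threefold excess of purified receptor, with its adaptor if needed, before size exclusion. The fallback is mild crosslinking, using GraFix or 0.5 to 1 mM BS3 for 30 minutes on ice, followed by a Tris quench and repurification.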